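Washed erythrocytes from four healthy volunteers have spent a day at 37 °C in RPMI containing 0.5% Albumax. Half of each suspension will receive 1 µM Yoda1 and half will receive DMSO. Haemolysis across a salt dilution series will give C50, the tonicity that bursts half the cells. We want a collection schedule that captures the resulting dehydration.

Yoda1 at 1 µM needs about six hours to dehydrate cells detectably in this medium, against 30 minutes in saline with 2 mM calcium. C50 falls as water leaves, and water leaves only when potassium loss exceeds sodium gain, which RPMI's low calcium probably delays. Hence ΔC50 = C50(Yoda1) − C50(DMSO) stays near zero for roughly three hours, and a short schedule misses the response.

Therefore collect donor-matched pairs at 0.5, 3, 6 and 24 hours, and verify the drug with a 30-minute treatment in that saline. Pilot the onset, since supporting evidence is sparse.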